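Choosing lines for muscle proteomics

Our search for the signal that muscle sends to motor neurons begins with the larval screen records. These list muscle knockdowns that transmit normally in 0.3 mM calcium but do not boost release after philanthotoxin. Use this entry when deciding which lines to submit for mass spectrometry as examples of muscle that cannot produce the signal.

Retest every candidate at 1.5 mM calcium before submitting it, because apparently blocked lines may signal normally.

1. Voltage-clamp knockdowns and controls, with and without toxin, keeping magnesium fixed. Clamping avoids nonlinear summation.
2. Calculate quantal content as mean evoked over mean miniature amplitude. Doubling when miniatures halve shows full recovery.
3. Treat at 0.3 mM, then record immediately at 1.5 mM. Full compensation suggests that induction worked, so set that line aside.
4. Prioritize lines failing at both concentrations while controls compensate. They remain candidates, although their defective stage is unknown.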